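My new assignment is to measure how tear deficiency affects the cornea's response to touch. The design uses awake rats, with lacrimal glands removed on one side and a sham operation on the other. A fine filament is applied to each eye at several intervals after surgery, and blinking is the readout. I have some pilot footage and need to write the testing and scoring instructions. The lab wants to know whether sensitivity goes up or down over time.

The decision that matters most is which blinks I count. Around a week after excision, an eye can respond poorly while pressed and still blink readily once the filament lifts. If I accept either event as a response, I could report hypersensitivity in an eye whose pressure response has dropped. Timing a fixed interval from contact is unreliable too, since its contents depend on how long the press lasts.

I will give each central cornea ten presses of consistent length, with the tip and lids both on camera. I will start with a one-second hold and a half-second window after removal. Neither timing is validated, so I will settle both on blinded pilot footage, making sure spontaneous blinks seldom land in the window.

For every application, I will find the frames where contact begins and ends. Closure starting between them is a pressure blink, including one that dislodges the tip. A fresh closure in the window afterward is a release blink. Each application then belongs to one of four classes: pressure only, release only, both or neither.

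For an eye with N valid applications, my primary sensitivity score is 100 × (pressure only + both) / N. My release-only score is 100 × release only / N. Their sum is the combined score, and all three go in the report for every session.

I want controls responding about half the time, so that change can show either way. I also need untouched intervals of matching length, because dryness raises background blinking.

Should the primary score drop while the combined score climbs, I will describe reduced pressure responses with increased release blinking. Epithelial nerve density would be a useful comparison, though only a correlation. Capsaicin responses and spontaneous blinking can rise despite a mechanical loss, so they cannot validate my score.

Support for the reversal is narrow, and I must look for it in our own footage. Nobody knows what causes release blinks, so I will not label them pain or artifact.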